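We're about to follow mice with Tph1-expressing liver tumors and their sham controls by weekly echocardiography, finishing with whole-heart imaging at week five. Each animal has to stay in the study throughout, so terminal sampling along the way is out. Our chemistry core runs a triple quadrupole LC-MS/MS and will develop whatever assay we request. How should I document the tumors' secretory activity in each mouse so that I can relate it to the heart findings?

Have the core target unconjugated serotonin in urine as its main analyte. A request for a carcinoid assay will probably get you 5-HIAA, which is right for patients but can remain at roughly control levels in mice whose right valves are already enlarging. Serotonin itself can climb severalfold in those animals. Tail bleeds may show little, probably because the lungs extract serotonin first, and right ventricular puncture threatens the structures you are following.

1. Set up the LC-MS/MS method with deuterated serotonin as the internal standard, and add 5-HIAA as a secondary analyte. Calibrators spanning 50–5,000 nM are a sensible starting point.
2. Find the quantification limit and working dilution with trial urine from shams. Even your tumor mice are likely to excrete only trace concentrations.
3. Start with around ten animals in each group, expecting to lose roughly three to death, missed urine or imaging artifacts.
4. Take 24-hour collections in single-mouse metabolic cages at baseline, near each scan, and over the final day. Freeze each one as soon as it is complete.
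5. Prepare thawed samples with a ten-minute spin at 2,000 × g and 4°C, followed by acidification to pH 2–3.
6. Obtain creatinine for every sample and record ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].
7. Contrast tumor mice with shams from the same week, accounting for repeated measurements. Plot final values against tricuspid and pulmonary valve volumes, and make sure the left side is spared.
8. If you need a threshold for calling a mouse positive, derive it from your controls and validate it in a fresh cohort.

The support for this approach concerns established disease, so treat the early weeks as exploratory. Laboratories also disagree on how the two markers behave, so compare them in your first animals. Unchanged 5-HIAA is not, by itself, a reason to stop the experiment.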